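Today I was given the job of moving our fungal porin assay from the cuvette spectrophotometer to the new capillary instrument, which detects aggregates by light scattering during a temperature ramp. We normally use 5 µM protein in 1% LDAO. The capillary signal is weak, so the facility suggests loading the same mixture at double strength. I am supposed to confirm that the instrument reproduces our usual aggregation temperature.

Above all, I need to load two concentration ladders from one preparation. One will cover 5–25 µM porin with LDAO held at 1%. The other will run from half to four times our usual strength, keeping the proportions constant. Midpoints could drop along the first and climb along the second.

Double strength is a different condition even though the ratio is unchanged. More detergent can go on protecting when micelles are already abundant, apparently enough to outweigh the extra protein. That happens in the solution, whichever detector watches it, so I could wrongly blame a higher midpoint on the instrument. Little is known about how general the effect is, which is another reason to measure it.

I'll verify folding and oligomeric state, include a blank for each detergent level, and keep our usual ramp rate. Then I'll fit sigmoids to the complete transitions and plot each ladder's midpoints separately. Once I have a dilute, well-folded composition with adequate signal, I'll run exactly that on both instruments.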